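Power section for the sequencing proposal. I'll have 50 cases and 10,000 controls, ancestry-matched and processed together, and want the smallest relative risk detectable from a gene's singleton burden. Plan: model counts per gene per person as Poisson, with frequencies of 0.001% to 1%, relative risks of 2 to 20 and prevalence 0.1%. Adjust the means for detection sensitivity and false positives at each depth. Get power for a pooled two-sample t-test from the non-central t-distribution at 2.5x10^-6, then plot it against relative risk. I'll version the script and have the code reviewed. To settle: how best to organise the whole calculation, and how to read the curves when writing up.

I first ask what this statistic responds to. Taking frequency as the mean count per person, 50 cases carry only 0.0005 to 0.5 singletons per gene under the null. The controls dominate the pooled variance, so t is roughly the excess case count divided by the square root of that expectation, and it must reach about 4.7.

What would I see with no association? At 0.1%, two case singletons clear the threshold, which happens by chance about once in a thousand genes. At 1%, about four suffice, with a similar probability. That is hundreds of times the stated 2.5 × 10^-6. At 0.01%, a single variant or false call can do it. The 10,000 controls can't make the case count normal, so the non-central t curves would describe a test whose claimed error rate is false. Code review wouldn't reveal that.

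How much does it change the answer? At 1%, the t calculation gives 80% power at a relative risk of roughly 9. An exact test needs about seven case singletons, requiring a mean near nine and a relative risk of roughly 18. At 0.1%, it needs about four, so power at a relative risk of 20 is only around 2%, against roughly 30% from the t calculation.

I'd keep the Poisson means and depth adjustments but replace the test. Condition on the total count and test the case count as binomial with probability 50/10,050. Sum the Poisson probabilities over the rejection region to get power, and verify the error rate at a relative risk of 1. Then plot by frequency and depth, reading off the 80% crossing or reporting that it isn't reached. The write-up should say that only relative risks approaching 20, in genes near 1%, are detectable even with good calling. Anything more modest needs more cases.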